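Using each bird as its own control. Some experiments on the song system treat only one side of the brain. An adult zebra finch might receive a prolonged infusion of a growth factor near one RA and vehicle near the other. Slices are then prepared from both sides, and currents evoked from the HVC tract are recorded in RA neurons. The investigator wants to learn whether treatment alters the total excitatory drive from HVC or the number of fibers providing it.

A quick comparison in straight parasagittal slices risks understating the drive on both sides and mistaking uneven cutting damage for a treatment effect. Pairing controls for differences between birds, but it cannot recover severed axons. Although HVC and RA sit about equally far from the midline, the tract can leave a section containing both. Enough fibers remain to make the recordings look convincing.

The chief remedy is to section obliquely. Separate the hemispheres along the midline and cement each, dorsal side down, to a wedge of about 26° on the vibratome stage. This is best understood as resting the medial surface on the wedge with the dorsal margin toward its thin end. Prepare 300 µm sections and take, from each side, the one showing the most HVC fibers and the largest RA profile, more than 600 µm wide.

Because the benefit has not been quantified, establish it first in untreated birds. Section one side flat and the other on the wedge, then record under identical conditions. The better plane gives a greater maximal current without changing the single-fiber current. Should the wedge offer nothing, verify which way it faces and explore slightly different slopes. In experimental birds, always cut both sides alike.

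Place an electrode array on the tract about 1 mm dorsal to RA and find the pair evoking the most current. With the neuron at −70 mV and fast inhibition blocked, lower the intensity until 25–75% of shocks fail. The successes give the single-fiber amplitude. Next find the maximum, confirming that a threefold stronger shock does not enlarge it.

Divide each maximum by the age-matched mean single-fiber amplitude, calculated separately for treated and control tissue. Compare this count with the reciprocal of the average within-cell ratio of single-fiber to maximal current. Both assume that currents add linearly, and both are minimum estimates. Other species and tracts require their own cutting planes.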